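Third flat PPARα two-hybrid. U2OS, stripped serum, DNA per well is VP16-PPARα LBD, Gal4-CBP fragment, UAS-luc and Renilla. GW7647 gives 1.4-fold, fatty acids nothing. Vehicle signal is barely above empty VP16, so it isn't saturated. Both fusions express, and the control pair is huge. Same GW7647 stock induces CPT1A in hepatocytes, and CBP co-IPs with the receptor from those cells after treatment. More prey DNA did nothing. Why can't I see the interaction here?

My best bet is too little RXRα. Although Gal4 supplies the DNA binding, this heterodimer partner may still help the receptor bind coactivators. Hepatocytes have plenty, but your mix has none, and U2OS may not supply enough to support recruitment by overexpressed PPARα, even with a potent agonist. That would also explain why more prey did nothing. Not every receptor and bait pair needs added RXRα, so test it directly.

Add unfused, full-length RXRα at 0, 0.25, 0.5 and 1 times the prey amount, keeping total DNA constant. For each mix, compare vehicle with 0.1 and 1 µM GW7647 for 24 hours, including empty VP16 plus RXRα. Keep the lowest RXRα dose that gives a clear response. Run a Gal4-SRC-1 interaction domain alongside, since a response there alone, even with RXRα added, points to the CBP bait.

If RXRα doesn't rescue it, consider these:

- Your CBP fragment may lack the main receptor-binding region, in roughly the first 115 residues. Check the map today and use that region if it's missing.
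- Gal4-CBP may activate strongly by itself and hide recruitment, which your empty VP16 comparison wouldn't reveal. Compare it with unfused Gal4, and reduce or shorten the bait if it's high.
- The co-IP may reflect bridging by another coactivator or contacts outside the LBD. Try adding full-length SRC-1 or using full-length PPARα.

As a fallback, use Gal4-PPARα LBD with VP16-CBP, measuring the gain over the receptor's own ligand response. Leave the fatty acids until GW7647 works, then try 30 to 100 µM complexed to fatty acid-free BSA, as they're much weaker agonists.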